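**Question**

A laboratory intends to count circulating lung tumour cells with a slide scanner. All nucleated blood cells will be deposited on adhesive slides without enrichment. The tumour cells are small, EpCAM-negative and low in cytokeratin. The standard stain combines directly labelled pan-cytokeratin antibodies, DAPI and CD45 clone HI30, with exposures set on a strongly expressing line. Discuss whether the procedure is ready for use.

**Model answer**

Lack of EpCAM would be a concern with antibody capture, but no enrichment is used. What matters is that the standard was fixed on a stronger responder than the intended subject. A real response can then lie wholly outside the test's reach, as when a filament series designed for rat paws ends below the force needed to make a feeding rat pull its chin away.

The stain may likewise stop short of these cells, giving falsely low counts. Losses approach nine in ten in microwells, and should be suspected on the scanner.

The procedure therefore needs validation with a brighter stain, since a broad direct cocktail can still be too faint. Follow unlabelled IgG1 cytokeratin antibodies (initially 5 µg/mL) with Alexa Fluor 488 anti-mouse IgG1 (10 µg/mL). HI30 shares their subclass, so substitute IgG2a clone 5B1. Reset exposures using a dim line and unspiked blood, then compare the two stains on replicate spikes of 10, 100 and 1,000 cells.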